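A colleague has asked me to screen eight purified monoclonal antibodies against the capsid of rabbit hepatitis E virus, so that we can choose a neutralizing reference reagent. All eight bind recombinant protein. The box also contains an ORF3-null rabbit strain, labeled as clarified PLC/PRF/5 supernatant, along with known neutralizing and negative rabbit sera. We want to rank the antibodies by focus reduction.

The producer line on that label is what matters most. PLC/PRF/5 cells can release ORF3-null virus in near wild-type quantities with its quasi-envelope intact. If I trusted the knockout to expose the capsid, I might discard eight good antibodies. This behavior is established for only one genotype 3c strain, so I will assume our rabbit virus is covered and check as I go.

1. I will mix 0.2 mL of 10% (w/v) sodium deoxycholate in water with 1.8 mL of stock, giving 1%. A matching tube gets water. Both spend 2 hours at 37°C.
2. I will load each into a 50 kDa polyethersulfone ultrafiltration unit, spin at about 3,300 × g for 10 minutes and save the retained material.
3. I will put virus-free medium through the detergent procedure and onto the readout cells. Any toxicity means further buffer exchanges.
4. I will confirm that both preparations form foci and set doses from those counts, because equal genome numbers need not mean equal infectivity.
5. I will run the two rabbit sera against each preparation. Graded neutralization confined to treated virus points to shielding, whereas erratic infection throughout the positive series suggests incomplete stripping.
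6. I will spin both preparations on 10–60% iodixanol at 255,000 × g for 4 hours at 4°C and measure viral RNA by fraction. A move from around 1.17 to 1.24 g/mL is my guide, though the shift matters more than either value. I can drop detergent only if untreated virus is already dense and equally neutralizable.
7. I will incubate fourfold antibody dilutions with a fixed dose, initially trying 100 focus-forming units for 1 hour at 37°C, then inoculate cells and find the concentration giving 50% reduction.

My report will specify that the ranking applies to exposed capsids and does not show which antibody would protect a rabbit.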